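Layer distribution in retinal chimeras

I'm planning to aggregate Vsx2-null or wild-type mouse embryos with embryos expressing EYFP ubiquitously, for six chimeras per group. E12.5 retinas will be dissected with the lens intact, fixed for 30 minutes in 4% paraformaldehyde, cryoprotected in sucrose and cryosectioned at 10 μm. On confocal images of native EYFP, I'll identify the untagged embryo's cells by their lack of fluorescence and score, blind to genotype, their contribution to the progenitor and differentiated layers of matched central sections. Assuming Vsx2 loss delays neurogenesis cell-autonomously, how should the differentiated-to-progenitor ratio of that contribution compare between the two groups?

By E12.5, the central retina has begun producing neurons, mainly ganglion cells, which collect on its inner side. Untagged wild-type cells should contribute to this layer and the progenitor layer in broadly similar proportions. Mutant cells with an autonomous delay should remain among the progenitors even while their EYFP neighbours differentiate.

Scoring by absent fluorescence could count holes as untagged cells. This error would not necessarily cancel, because the inner layer may tear more readily and mutant retinas may be thinner. To erase the expected difference, however, holes would have to replace most of the missing mutant contribution specifically in the differentiated layer. That is unlikely in fixed, cryoprotected tissue supported by the lens. Tears are also usually recognizable by their edges and lack of tissue background, and a nuclear counterstain would resolve doubtful patches.

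The groups also differ in proliferation, so mutant cells will probably make up less of the retina overall. Taking a ratio within each retina largely removes that difference, along with variation in starting chimerism. Slower expansion could shrink the mutant progenitor denominator, but it also shrinks the pool from which mutant neurons arise, so it is unlikely to conceal a substantial delay this early. Matching central sections limits differences in developmental stage, and any strain bias relative to the EYFP partner should be shared if the untagged embryos have the same background.

The differentiated-to-progenitor ratio should therefore be clearly lower in the Vsx2-null chimeras. If contribution is expressed as the untagged fraction of each layer, controls should lie roughly near one, while mutants should fall well below that, possibly near zero. Mutant patches should occupy the progenitor layer, with the adjacent differentiated layer made up mostly of EYFP-positive cells.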